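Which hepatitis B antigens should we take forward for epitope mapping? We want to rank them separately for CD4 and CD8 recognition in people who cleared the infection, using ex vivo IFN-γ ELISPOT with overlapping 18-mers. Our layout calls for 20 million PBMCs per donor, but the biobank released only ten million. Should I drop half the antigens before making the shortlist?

CD8 cells still attached to anti-CD8 Dynabeads give roughly as many spots as CD4-depleted PBMCs, without extra presenting cells. If your layout assumes two depletions, you can therefore keep every antigen. Separate the whole sample once, plating bound cells for CD8 responses at 3.3 µg/ml per peptide and unbound cells for CD4 responses at 0.33 µg/ml. Each fraction fills 20 wells.

Underdosing CD8 cells could hide good candidates. Capturing CD4 cells or giving them the higher dose may cut their counts threefold. Those estimates are tentative, so pilot the conditions in known responders.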